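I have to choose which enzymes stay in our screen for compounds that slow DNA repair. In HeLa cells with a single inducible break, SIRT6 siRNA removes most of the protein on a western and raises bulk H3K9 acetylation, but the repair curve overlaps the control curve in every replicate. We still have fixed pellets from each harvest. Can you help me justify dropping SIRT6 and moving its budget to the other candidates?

The usual approach is to accept the blots as proof of depletion and cross off any target with normal repair. Its flaw is that one break may need very few molecules. The surviving SIRT6 could fail to maintain bulk deacetylation and still gather at your cut, perhaps later than usual. You could be discarding a target you have not yet tested, so use those pellets before moving the money.

1. Check that they cover uncut cells, the end of induction and the whole repair period, such as 4, 16 and 24 hours afterward. Judge coverage from identically transfected non-targeting controls, since transfection may shift recruitment. Pair each pellet with its western and repair sample.

2. Immunoprecipitate chromatin for SIRT6, H3K9ac, total H3 and IgG, keeping antibodies the same between groups. Amplify next to the cut, so unrepaired molecules count, and at a distant locus.

3. Express signals as percent input and subtract IgG. At each time with a clear control signal, calculate residual occupancy as knockdown divided by control.

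4. Compare with uncut cells to identify recruitment, divide H3K9ac by H3, and confirm that both groups were cut to a similar extent.

5. Read occupancy and acetylation together through the final harvest. An empty site early on means little if SIRT6 appears later and acetylation then falls.

If SIRT6 stays near background, acetylation stays high and repair is normal, you have grounds to drop it for this repair assay. If it still arrives, or the pellets are unusable, list it as "repair unchanged at the depletion achieved, requirement unresolved." Then test a knockout, degron or catalytic inhibitor with the same local measurements.

The evidence for this problem is semiquantitative and comes from another sirtuin at one engineered locus. It supplies no safe knockdown percentage, so let your own chromatin decide the budget.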